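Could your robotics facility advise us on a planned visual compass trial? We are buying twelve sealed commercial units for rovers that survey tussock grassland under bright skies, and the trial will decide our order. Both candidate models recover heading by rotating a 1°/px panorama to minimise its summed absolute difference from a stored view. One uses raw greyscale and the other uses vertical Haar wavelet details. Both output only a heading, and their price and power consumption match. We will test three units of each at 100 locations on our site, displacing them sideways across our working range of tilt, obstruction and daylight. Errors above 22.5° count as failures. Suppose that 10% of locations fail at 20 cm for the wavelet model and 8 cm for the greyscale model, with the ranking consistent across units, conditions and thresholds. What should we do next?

On those numbers, the wavelet model tolerates about two and a half times as much sideways displacement before reaching the same failure rate. That is a useful margin for a rover that cannot retrace its path exactly among tussocks, so I am asking myself whether anything could make it misleading.

My first thought is that wavelet details might depend on nearby grass edges, which shift with movement and tilt, while raw greyscale might be thrown by changing sunlight. But you will have tested on your own site across your working range of tilt, obstruction and daylight, so those effects are already in the result. I might also suspect one unusually good unit, or a convenient choice of 22.5° as the cutoff. A ranking that holds across units and thresholds answers both. With 100 locations, the 10% point rests on about ten failures, so I would treat the exact distances as approximate, but I would not expect so large and consistent a gap to reverse.

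I cannot tell whether the advantage comes from the wavelets themselves, since sealed products may also differ in optics or exposure control. That would matter for a claim about algorithms, but you are buying the whole unit and get the benefit whatever its cause. Likewise, I might want to examine the matching scores or tune the greyscale processing in an open system. These units give only a heading, and heading error is what your trial measures. Price and power match, so neither offsets the difference.

If the results come out as you describe, I would be confident that the wavelet model is the better of the two for your rovers, and I see no further test likely to change that choice. Order the twelve wavelet units.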